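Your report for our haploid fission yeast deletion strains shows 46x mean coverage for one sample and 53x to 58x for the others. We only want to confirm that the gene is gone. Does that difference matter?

No, the difference doesn't matter. That spread is normal for pooled libraries, and 46x is well above the roughly 10x to 20x you need to confirm a deletion in a haploid. Open the alignments in IGV and check three things for each strain:

1. Coverage falls to essentially zero across the deleted region, with normal depth on both sides. This also excludes an intact copy elsewhere in the genome.
2. The edges of the gap match your design.
3. Reads join each flank to the marker cassette, if you used one. Turn on the display of soft-clipped bases to see these.

A few stray reads inside the gap usually reflect mismapping or slight crossover between samples. If those checks pass, the gene is gone and you need no more sequencing.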